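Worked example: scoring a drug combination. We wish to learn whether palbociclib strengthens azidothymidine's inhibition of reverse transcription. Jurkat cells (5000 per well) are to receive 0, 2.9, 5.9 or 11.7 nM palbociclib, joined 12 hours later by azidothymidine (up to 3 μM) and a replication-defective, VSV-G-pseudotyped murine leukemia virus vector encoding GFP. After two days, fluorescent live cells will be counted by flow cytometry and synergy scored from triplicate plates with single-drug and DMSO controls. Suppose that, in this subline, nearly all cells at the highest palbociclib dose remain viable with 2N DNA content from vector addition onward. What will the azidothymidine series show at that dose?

At first sight, we expect GFP-positive cells to decline as azidothymidine rises, with the curve shifting left if palbociclib strengthens its action. However, viable cells that stay at 2N are arrested in G1, and murine leukemia virus needs the nuclear envelope to break down at mitosis before its DNA can reach the chromosomes and integrate. VSV-G changes entry but does not remove that requirement. Nearly all these cells will therefore stay dark even without azidothymidine, whether or not reverse transcription succeeds.

The palbociclib-only control will already be near background, leaving almost no signal for azidothymidine to reduce. Gating on live cells cannot help, because the arrested cells are alive, and a synergy score at this dose would mostly reflect noise. To ask the intended question, we should measure reverse transcription products by qPCR or use a lentiviral vector, which does not require mitosis.

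As designed, the series will be nearly flat and close to background, telling us nothing about whether palbociclib strengthens inhibition of reverse transcription.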